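A seaweed chemist would naturally assume that a heavier calcium precipitate means more alginate, since calcium makes that polymer gel. But from a mild extract, much of the solid can be something else. You learn how much alginate you have by analysing the sugars, and reweighing gets you nowhere.

People studying non-infectious virus-like particles meet a similar surprise. A mutant's shell protein turns up abundantly in the centrifuge pellet, yet microscopy reveals no proper particles. It probably travelled on bits of membrane. Both groups have trusted a harvesting step to identify what it harvests.

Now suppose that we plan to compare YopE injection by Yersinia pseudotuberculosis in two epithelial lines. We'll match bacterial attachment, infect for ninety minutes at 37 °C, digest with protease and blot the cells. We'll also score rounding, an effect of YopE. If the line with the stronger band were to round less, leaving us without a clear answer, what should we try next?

Look at how we defined our product: it is whatever remains after a treatment. Such a remainder can grow while the part we care about stays constant. Digestion is our harvesting step, and injected YopE is our alginate or finished particle. Effector from swallowed bacteria could be the accompanying material, making the wrong line look better injected. But chemical analysis won't help us as it helps the chemist, because both pools are the same protein. We need locations.

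Matched attachment doesn't make a protected band an injection assay. In Pseudomonas, also mainly extracellular, the band can track severalfold differences in uptake. For Yersinia that is a suspicion, and the lines might simply round differently. So leave aside colony counts, which mix the populations, and infect parallel slides, including a time before rounding. Stain external bacteria, fix, permeabilize, and stain all bacteria in a new colour. Count inside and outside separately in some 150 cells per condition. If uptake explains the stronger band, that line should hold correspondingly more internal bacteria.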